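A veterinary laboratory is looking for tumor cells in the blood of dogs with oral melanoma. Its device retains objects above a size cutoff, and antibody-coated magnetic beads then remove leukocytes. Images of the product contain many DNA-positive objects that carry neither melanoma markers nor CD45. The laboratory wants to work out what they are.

A DNA signal does not require an intact cell. Size sorting retains sufficiently large free nuclei, and beads miss them because they lack surface antigens. They can therefore dominate the background, outnumbering erythroblasts while escaping lineage stains. Their envelopes still carry mannose-containing glycans, so fluorescent concanavalin A can label them.

Set its threshold with isolated nuclei and intact canine cells. Count lectin-positive events lacking tumor, leukocyte, erythroid and megakaryocyte markers as bare nuclei, using dog-validated antibodies. Human proportions may not transfer, so measure each class and confirm absent cytoplasm in brightfield.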